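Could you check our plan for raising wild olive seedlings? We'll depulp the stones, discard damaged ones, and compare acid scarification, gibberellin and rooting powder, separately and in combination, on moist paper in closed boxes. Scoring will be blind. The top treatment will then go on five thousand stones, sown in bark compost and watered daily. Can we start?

One thing gives me pause: all your options compete under a laboratory condition that the winner will never meet again. Such contests reward a good fit to the test. The enzyme caspase-8, for example, looks feeble against one of its targets in routine buffer, but cuts it much better at the acidity of stressed cells.

Your boxes retain chemicals, whereas compost is rinsed daily. That may be why, in the similarly stony Cordia boissieri, gibberellin alone tops a dish screen but fails in soil, where the three-part treatment succeeds. Olive may differ, but you risk committing five thousand stones to the wrong choice.

Start the boxes for finding doses, but reject no ingredient before testing the combination in compost. Work out an acid time for olive, and apply acid first and powder last. Sow roughly 70 stones each as untreated, single treatments, acid plus gibberellin, and all three. Water daily and count for at least two months, longer if seedlings are still appearing. That should show whether your box ranking holds.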